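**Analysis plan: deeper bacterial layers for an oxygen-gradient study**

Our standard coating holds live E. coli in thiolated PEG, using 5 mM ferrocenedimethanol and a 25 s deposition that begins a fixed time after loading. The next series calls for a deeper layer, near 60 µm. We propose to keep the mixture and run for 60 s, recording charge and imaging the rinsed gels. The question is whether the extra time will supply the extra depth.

These layers form as the electrode oxidizes the mediator, which in turn crosslinks PEG around nearby bacteria. Extra time is a poor way to gain cell-laden gel at 0.5–2 mM, where runs of up to two minutes pass charge but capture few E. coli.

Our mixture contains 5 mM, so time is the right control. About 60 µm is expected at 60 s, although growth slows and rarely goes beyond 100 µm. We will extend the run to 60 s as proposed and report thickness from confocal stacks of the rinsed gels.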